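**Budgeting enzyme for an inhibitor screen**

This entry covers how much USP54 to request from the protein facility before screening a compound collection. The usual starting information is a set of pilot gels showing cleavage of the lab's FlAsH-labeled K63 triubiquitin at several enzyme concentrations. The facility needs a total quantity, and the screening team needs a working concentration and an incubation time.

An order based on those pilots is likely to be too large, and it would commit the screen to an enzyme already impaired by FlAsH.

1. Set the pilot rates aside. The dye slows USP54 by an uncertain amount, so they cannot be rescaled.
2. Titrate the enzyme against unlabeled trimer, reading the gels with Coomassie. This shows how much is needed without dye.
3. Make new chains bearing TAMRA–maleimide on a lone C-terminal cysteine of the proximal ubiquitin. Replacing the label matters most, because merely desalting the old stock may leave the interference in place.
4. Run new and unlabeled chains in parallel before fixing any conditions. If the new ones lag, test undyed tagged chains and unlabeled chains plus free dye to find out why.
5. Fit the uncut fraction to exp(−k_obs·t) and choose an early endpoint, since nearly complete digestion obscures inhibition. About 20% conversion occurs at t = 0.22/k_obs.
6. Multiply the validated concentration by reaction volume and reaction count, adding an allowance for dispensing losses. This gives the amount to request.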